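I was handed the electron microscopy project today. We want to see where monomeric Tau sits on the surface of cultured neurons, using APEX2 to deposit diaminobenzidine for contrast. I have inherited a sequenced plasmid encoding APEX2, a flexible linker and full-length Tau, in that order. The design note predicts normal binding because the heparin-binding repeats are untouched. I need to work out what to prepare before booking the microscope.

The order of that construct worries me, because it puts 27 kDa of enzyme on Tau's N-terminus. That can wipe out surface binding despite intact repeats, seemingly by hiding a membrane-binding region. I could section for weeks and mistake bare membranes for a lack of sites. I can't trust the linker to prevent that.

I'll build the C-terminal fusion as my intended probe, then purify it along with the inherited version and APEX2 alone. All three go onto neuroblastoma cells at 100, 200 and 400 nM, serum-free, for 30 minutes at 4 °C. After cold washes, I'll blot what remains next to the inputs and subtract the enzyme-only signal at each dose.

Only a fusion whose net signal increases with dose gets near the neurons. If just one stays flat, I'll suspect its tag. If both do, I'll try untagged Tau before doubting the cells.

Masking is unproven, and the evidence for this effect is limited to one tag and cell line, so I also want a small binding check on our neurons before embedding.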